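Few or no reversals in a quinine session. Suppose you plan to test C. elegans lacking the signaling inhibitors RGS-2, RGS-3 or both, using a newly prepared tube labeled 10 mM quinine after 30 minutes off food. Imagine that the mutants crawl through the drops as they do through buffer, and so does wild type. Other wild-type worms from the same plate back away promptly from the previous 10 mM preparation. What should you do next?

**Replace the new solution.** Weak avoidance in these mutants is a timing issue when they trail a normally responding wild type. The single mutants avoid strong quinine poorly at 10 minutes off food and recover by 30, whereas the double takes about an hour.

In this case, wild type fails too, although it has both inhibitors and responds to the previous preparation after the same wait. The failure follows the tube. Testing that tube at additional times would tell you nothing useful about the genes, so handle this as an ordinary reagent fault.

Set the tube aside and mark all scores obtained with it as invalid. Review the weighing and dilution records, including the formula weight of the quinine salt used. Prepare 10 mM quinine again in the usual assay buffer, making sure that it dissolves completely, and discard any dilutions made from the suspect tube.

Then move fresh, well-fed young adults off food and repeat the session as planned, with the usual wild-type and buffer controls.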